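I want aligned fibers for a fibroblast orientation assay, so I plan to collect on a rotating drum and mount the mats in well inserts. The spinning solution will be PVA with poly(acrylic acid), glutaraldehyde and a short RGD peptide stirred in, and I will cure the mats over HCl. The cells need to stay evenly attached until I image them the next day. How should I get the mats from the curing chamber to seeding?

My habit would be to soak them in water and inspect the fibers, but that only tells me the polymer survived. Blended peptide seeps out over about a day in water, and cells clump or lift off a mat that looks perfect. Collecting on a drum leaves the formulation the same.

So the first soak after curing will be 1 M NaOH, for 12 hours at room temperature. That keeps the peptide in the fibers and improves adhesion, although how it holds the peptide is unknown. Then I'll wash with culture medium until its pH stays normal. Spinning in extra RGD would not replace this step.

To confirm the benefit, I need RGD mats and plain mats, each soaked in either water or NaOH and washed to the same pH. A few hours after seeding, I'll shake them at 50 rpm for 10 minutes and count what stays, since undisturbed wells can hide the difference. If RGD plus NaOH beats both water-soaked RGD and NaOH-treated plain mats, I'll prepare all the inserts that way.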